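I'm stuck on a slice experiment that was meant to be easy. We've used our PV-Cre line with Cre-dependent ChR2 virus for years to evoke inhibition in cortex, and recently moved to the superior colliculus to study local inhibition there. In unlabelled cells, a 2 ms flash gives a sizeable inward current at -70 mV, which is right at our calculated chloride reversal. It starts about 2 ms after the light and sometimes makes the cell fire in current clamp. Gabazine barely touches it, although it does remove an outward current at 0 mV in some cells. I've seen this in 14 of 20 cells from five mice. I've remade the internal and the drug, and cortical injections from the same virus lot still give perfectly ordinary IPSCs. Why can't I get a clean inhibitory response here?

You're most likely stimulating glutamatergic PV neurons. Unlike in cortex, many PV cells in the superior colliculus are excitatory. A gabazine-resistant inward current at chloride reversal fits that, and the 2 ms latency suggests a direct connection. Your outward current could come from GABAergic PV cells or feedforward inhibition.

1. Wash on 10 µM NBQX and 50 µM D-AP5 at -70 mV. If the inward current disappears, it's glutamatergic.
2. If it survives, check for ChR2 in the recorded cell, since weak labelling is easily missed. This is less likely, because photocurrent starts almost instantly. It will also persist throughout a 500 ms pulse.
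3. With the blockers still on, hold at 0 mV. A remaining short-latency, gabazine-sensitive current is your direct PV inhibition. If it disappears, it was probably feedforward. You can confirm direct connections in 1 µM TTX plus 100 µM 4-AP.

If direct IPSCs survive, simply keep the glutamate blockers in the bath. Note each cell's layer and check the injection spread, since nearby PV populations can contribute axons.

If you want local inhibition generally, switch to Vgat-Cre or Gad2-Cre with a small injection of the same virus. For inhibitory PV cells specifically, cross PV-Cre with Vgat-Flp and use a ChR2 that requires both recombinases. Keep your 20 recordings, as they may be useful data on PV excitation.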